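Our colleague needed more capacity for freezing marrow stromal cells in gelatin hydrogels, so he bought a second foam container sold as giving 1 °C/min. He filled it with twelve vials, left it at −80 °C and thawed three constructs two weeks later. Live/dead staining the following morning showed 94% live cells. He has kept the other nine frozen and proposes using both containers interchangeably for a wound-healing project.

Cells injured by freezing can keep intact membranes for a day and die later, so this stain cannot establish that the containers are interchangeable. Products with the same advertised rate can differ about threefold in cooling time.

He should first log each container's curve. Put a probe rated for −80 °C in a vial with the working volume of freezing medium, fill the other slots and seal the lid around the wire. Follow the real procedure, including any prechilling, and record every minute for about four runs. Divide 30 °C by the minutes taken from −10 to −40 °C, aiming for about 1 °C/min. Reaching −80 °C within an hour is a warning. If cooling is too fast, add insulation or thermal mass and repeat. Then fix the load, starting temperature and shelf position.

Next, he should compare pilot gels with unfrozen batchmates 24 and 96 hours after thawing, measuring dead fraction, spreading, VEGF secretion and total cells. Totals are density times gel volume, because shrinkage can mimic growth. Approval should wait for stable viability, renewed growth and accumulating secretion.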